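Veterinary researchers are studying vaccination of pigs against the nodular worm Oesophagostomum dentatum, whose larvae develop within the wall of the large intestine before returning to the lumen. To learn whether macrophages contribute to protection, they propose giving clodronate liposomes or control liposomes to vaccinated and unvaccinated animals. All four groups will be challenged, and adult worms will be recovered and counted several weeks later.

The standard analysis tests the interaction between depletion and vaccination, but it fails if a group dies before counting. Hosts with impaired monocytes or macrophages may not tolerate larvae leaving the gut wall. In mice given Heligmosomoides polygyrus, unvaccinated CCR2 knockouts can die with intestinal haemorrhage on days 7–9, whereas vaccinated knockouts survive and clear infection. Clodronate can kill over half of even vaccinated mice.

Whether pigs respond similarly is uncertain. Begin with a small pilot of depleted animals, including unvaccinated, vaccinated and uninfected ones, and confirm depletion in the intestine. Set humane endpoints, watch weight, pallor, posture and faecal blood around this parasite's own emergence time, and examine casualties for bleeding.

If animals are lost, sample matched groups before emergence to measure establishment and cell recruitment. Base the late analysis on the difference between vaccinated depleted and vaccinated undepleted pigs, with a confidence interval, while unvaccinated undepleted pigs confirm infection. Present survival alongside burdens, list lost groups as unavailable, and treat a few survivors as a potentially biased sample. Reserve the interaction test for four largely intact groups.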